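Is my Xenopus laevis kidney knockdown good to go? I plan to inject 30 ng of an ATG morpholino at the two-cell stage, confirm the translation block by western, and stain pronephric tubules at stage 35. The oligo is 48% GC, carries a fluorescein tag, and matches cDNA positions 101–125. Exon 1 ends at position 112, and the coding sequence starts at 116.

Nearly. Your coordinates put the target across a point where the RNA gets cut and rejoined. It's easy to dismiss the separated halves as too short to bind, but a partial match right beside a processing site can be disruptive, probably because the machinery needs that same space.

You have 12 bases against one splice site and 13 against the other. If either half interferes, your western will look like a successful translation block and you'll report the wrong mechanism.

Matches that short can cause intron retention, though nobody knows how commonly. Add RT-PCR across intron 1 at your 30 ng dose. A real retained product should persist after DNase, disappear without reverse transcriptase, and be stronger than in control-injected siblings. Sequence it if you find one. Sliding the oligo wholly into exon 2 could cause skipping if that exon is internal, even with the ATG covered, so order an exon 3 primer too.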